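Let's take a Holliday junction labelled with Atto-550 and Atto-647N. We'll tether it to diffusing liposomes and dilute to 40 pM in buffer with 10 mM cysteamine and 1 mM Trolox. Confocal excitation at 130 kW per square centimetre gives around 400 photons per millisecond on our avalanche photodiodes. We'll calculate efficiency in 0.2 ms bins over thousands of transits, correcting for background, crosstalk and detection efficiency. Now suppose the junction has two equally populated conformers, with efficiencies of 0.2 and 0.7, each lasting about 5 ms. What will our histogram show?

Your 0.2 ms bins will hold about 80 photons each, giving a shot-noise standard deviation in efficiency of roughly 0.05, against a separation of 0.5 between conformers. With 5 ms dwells, only about 4% of bins will contain a transition, so there will be little averaging. At 40 pM, a femtolitre-scale spot is occupied only a few percent of the time, making coincident molecules uncommon.

The strong excitation deserves a check. At the detectors, 400 photons per millisecond with a typical dead time of about 50 ns means losses of roughly 2% at most, which would shift efficiency by less than 0.01. The dyes are driven harder, at roughly one excitation per 10 ns at the focus, so some saturation is plausible. Donor saturation or donor dark periods mainly reduce both signals together, leaving the ratio intact. An acceptor that is already excited or temporarily dark matters more, since it can lower apparent efficiency. However, even losing 20% of the acceptor signal would only move 0.7 to about 0.65 and 0.2 to about 0.17. Merging the peaks would require losing most of it, which is unlikely with these photostable dyes and with Trolox and cysteamine present to shorten dark states. Some acceptor bleaching or longer blinking could add bins near zero, but each molecule is illuminated only briefly.

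You should see two well-resolved peaks of roughly equal area near 0.2 and 0.7, each with a standard deviation of about 0.05–0.07, provided you exclude dim bins at the edges of transits. A sparse bridge between them will come from bins containing a transition. The upper peak may sit a few hundredths low, and molecules without an active acceptor may add a small peak or shoulder near zero, but neither should obscure the two conformers.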